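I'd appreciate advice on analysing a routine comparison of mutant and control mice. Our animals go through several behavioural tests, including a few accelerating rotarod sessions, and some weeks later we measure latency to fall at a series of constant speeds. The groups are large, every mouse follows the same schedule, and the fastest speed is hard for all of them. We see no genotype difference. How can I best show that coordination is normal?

Latency to fall combines coordination with whatever a mouse has learned on the rod. Mutants may gain more from identical practice, so your earlier sessions could have closed a real gap, however large the groups or fast the rod. Repeat the constant-speed test in naive littermates of the same age. Failing that, introduce a difficult new task, such as rapid reversals, alongside a rerun of your usual protocol. Normal performance there supports your claim, while a deficit only there suggests compensation without proving it. Until then, state the prior training in the sentence reporting your null.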